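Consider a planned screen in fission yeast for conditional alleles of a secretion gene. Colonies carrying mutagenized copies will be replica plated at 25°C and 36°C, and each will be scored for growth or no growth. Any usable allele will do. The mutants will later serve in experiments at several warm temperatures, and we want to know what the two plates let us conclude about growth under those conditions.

Let g(T) be a clone's growth at temperature T. The plates measure g(25) and g(36) only. Inferring anything further requires the premise that g never rises as the plate gets hotter. Under that premise, growth at 36°C implies growth at milder temperatures, and failure implies failure at all higher ones.

The premise has a counterexample. In budding yeast deleted for BOI1 and BOI2, some plasmid-borne full-length BOI1 mutants grow at 26°C, fail at 35°C and grow quite well at 37°C, so their restrictive temperature is 35°C. Why does this happen? A rise in the lipid PI(4,5)P2 at 37°C may compensate for a damaged lipid-binding domain, or another heat response may be responsible. The argument needs only the observation, whichever cause is right.

It follows that each plate vouches for its own temperature. The reversal is not established in fission yeast, and the conventional screen is a reasonable start here. Keep the clones that fail at 36°C, and before using one at another temperature, spot it beside its parent and confirm that it fails there too.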